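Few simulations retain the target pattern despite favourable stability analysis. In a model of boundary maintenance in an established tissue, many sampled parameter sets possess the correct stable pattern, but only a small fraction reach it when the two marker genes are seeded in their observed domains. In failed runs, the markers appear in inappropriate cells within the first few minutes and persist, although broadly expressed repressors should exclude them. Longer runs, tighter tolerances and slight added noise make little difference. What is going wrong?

Most likely, your initial conditions leave the repressors at zero. If only the two markers are seeded, there is a brief window with no repression, so the markers switch on in the wrong cells and their feedback locks them in. The correct pattern is stable, but you are starting outside its basin of attraction, which longer runs, tighter tolerances and weak noise won't change.

An established tissue already contains its repressors, so start them there. For each parameter set, solve the steady state of their subnetwork, including both mRNAs and proteins. Use a root finder, since integration may oscillate, and try several guesses to check uniqueness. Assign these values to the cells that normally express the repressors, seed the markers in their observed domains, and leave truly absent species at zero. To confirm the cause, plot repressor and marker levels in one offending cell over the first few minutes. The marker should rise before the repressor reaches its inhibitory threshold.

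If the repressors were already present, check whether their starting levels are below that threshold, or whether the markers are seeded so high that they spread to or activate neighbouring cells. Scale the seeds to each parameter set's own steady state, since one fixed value won't suit every set.

As a fallback, start at the calculated patterned steady state, perturb it by 10 to 20 percent, and keep the sets that recover, which tests maintenance directly. If even the unperturbed state drifts, the stability analysis and simulator disagree, so compare their cell coupling and boundary conditions. Rescreen all the sets afterwards and report the success fractions from both the old and new starts, since starting nearer the target makes the task easier.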